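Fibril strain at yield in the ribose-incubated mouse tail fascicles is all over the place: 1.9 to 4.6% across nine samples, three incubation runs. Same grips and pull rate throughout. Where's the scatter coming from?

My best bet is uneven glycation between incubations. Plot the nine values by run and mouse, then check these in order.

1. Clustering by run suggests different cross-linking. Check offcut fluorescence (370 nm excitation, 440 nm emission) per unit collagen, and next time incubate everything together with age-matched tails and controlled pH.
2. An inconsistent zero or drying shifts the strain. Compare starting D-periods, use one preload stress and keep samples submerged. Ribose itself might also shorten the starting D, raising the calculated strain. If the high values started shorter, compare absolute D at yield.
3. Yield may be picked inconsistently, especially where peaks broaden or split. Refit with one criterion.
4. Damaged fascicles yield early. Check whether the low values broke at the grips or received more X-ray dose.

If controls scatter similarly, suspect the measurement first. If nothing stands out, halve fascicles into treated and control pairs to reduce biological variation.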